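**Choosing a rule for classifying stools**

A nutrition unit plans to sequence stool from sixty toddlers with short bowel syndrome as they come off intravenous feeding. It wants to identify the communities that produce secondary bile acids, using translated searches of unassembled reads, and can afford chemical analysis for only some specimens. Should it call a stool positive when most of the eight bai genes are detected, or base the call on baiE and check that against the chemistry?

The unit should take the second course. A majority rule seems safer because several genes must agree, but in children with this condition baiA, baiB, baiCD, baiF and baiH are detected in nearly all stools, including those almost devoid of secondary bile acids. Those five alone carry the vote. By contrast, baiE, baiG and baiI are detected only in stools rich in these products, and baiE is the first marker to try.

Begin with the reference collection. It should include Bai proteins from Clostridium scindens, the uncultured Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. An 80% identity cutoff is appropriate only with such breadth, since many genuine carriers have divergent proteins. Relaxing the cutoff is no substitute, as it can admit baiE-like genes that belong to no complete operon.

Next, record detection gene by gene. Measure fecal bile acids in a subset containing both producers and non-producers, and compare every gene with the measurements. If the five common genes appear in both groups, assign provisional calls from baiE.

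Count baiG and baiI in a sample's favor, but never reject it for lacking them. Strain c-25 makes deoxycholic acid without a baiG ortholog. The Oscillospiraceae clade that can supply most gut baiE has a divergent BaiG and no baiI in its known operon.

Then examine the baiE-negative stools. Search their reads assigned to the five genes against a broad protein database that also holds the references above. Best matches to other enzymes in non-carriers point to cross-matching. Close matches to true carriers at low coverage suggest that sequencing was too shallow to catch baiE.

Finally, confirm that the provisional calls follow the measured bile acids. When they do, apply the baiE rule to the rest of the toddlers.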